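Count the side roots of a seedling moved onto the herbicide fluridone, and you might decide that branching is unaffected. In fact, the root that existed before the move branches more, and the root grown afterwards branches less. The two changes can erase each other in the count.

A crawling worm can fool you too. Its rhythmic wriggle tends to weaken as its turning strengthens, so overall bending may stay level through a real change in behavior. In each case, the information disappears during addition.

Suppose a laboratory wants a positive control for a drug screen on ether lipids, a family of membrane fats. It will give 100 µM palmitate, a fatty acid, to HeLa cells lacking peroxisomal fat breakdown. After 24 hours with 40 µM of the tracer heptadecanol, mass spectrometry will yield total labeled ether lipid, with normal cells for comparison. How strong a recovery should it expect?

This score also bundles distinct things, and a bundle changes proportionally less than its one responsive member. The two stretches of root become two lipid classes, PE and PC. In the defective cells, palmitate restores ether PE labeling almost entirely, while ether PC stays put. Expect dilution, then, without the seedling's outright cancellation: a modest fold rise that undersells a good control. In normal cells, palmitate markedly cuts ether PC labeling, possibly because other PC molecules crowd it out, so the yardstick shrinks as well.

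The laboratory should follow one marker per class, using PE(O-39:7) to judge recovery and PC(O-37:4) as a secondary measure. Each needs normalizing to its class standard and protein, with the tracer-free background subtracted. Recovery is the rise in the defective cells' own PE marker, viewed against normal cells with and without palmitate.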